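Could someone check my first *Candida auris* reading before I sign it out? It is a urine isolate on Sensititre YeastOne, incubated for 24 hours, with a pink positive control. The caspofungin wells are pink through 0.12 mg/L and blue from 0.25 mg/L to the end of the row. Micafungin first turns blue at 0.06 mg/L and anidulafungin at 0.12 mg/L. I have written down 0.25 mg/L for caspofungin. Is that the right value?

Yes, report 0.25 mg/L. Color becomes unreliable for caspofungin in this species when the entire row stays pink, because inhibited wild-type cells may still be metabolizing the dye. In that case you would look for the first well with about 50% less growth than the control. Your row turns blue and stays blue, so the ordinary first purple or blue well is the endpoint. Your micafungin and anidulafungin color readings are also at or below 0.25 mg/L, so neither raises a flag for an *FKS1* mutation. No rereading is needed.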